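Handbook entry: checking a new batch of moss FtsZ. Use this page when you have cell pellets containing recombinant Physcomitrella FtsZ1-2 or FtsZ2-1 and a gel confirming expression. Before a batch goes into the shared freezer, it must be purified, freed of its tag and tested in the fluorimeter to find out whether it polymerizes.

1. Lyse in 50 mM glycine pH 9.5, 100 mM KCl, 1 mM MgCl₂ and 5% glycerol. These proteins aggregate at neutral pH, so Arabidopsis recipes and stromal conditions are misleading guides.
2. Assay in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Do not increase the salt, which precipitates them.
3. Titrate buffers with KOH, because sodium is inhibitory.
4. Add 5 mM GTP to 7.5 µM protein at 25 °C and read scattering at 350 nm.
5. Verify by microscopy that filaments require GTP, since clumps scatter too.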